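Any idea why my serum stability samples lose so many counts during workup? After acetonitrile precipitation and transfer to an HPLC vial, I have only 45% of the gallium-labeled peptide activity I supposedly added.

Most likely the missing activity is in the protein pellet, since acetonitrile often brings peptides down with the proteins. Check decay first, though. If this is Ga-68, 78 minutes alone leaves 45%, and even a 30-minute workup costs 26%.

One run will locate the loss. Measure the spiked tube before workup, then the pellet, supernatant, tips and HPLC vial, all in similar geometry and corrected to the same time. Process one sample immediately after spiking and another after your usual incubation, alongside a serum-free control.

1. If the pellet is hot even at time zero, the peptide is trapped or poorly soluble. Try one to two volumes of acetonitrile, vortex well, then extract the pellet twice more with 50% aqueous acetonitrile and pool. Methanol or ethanol often works better for hydrophilic peptides.
2. If activity stays on the tubes or tips, particularly without serum, it is adsorption. Use low-binding plastics, a polypropylene HPLC insert and fewer transfers. Moving the resuspended pellet to a fresh tube distinguishes pellet activity from wall activity.
3. If pellet activity grows with incubation, suspect released gallium bound to transferrin, or protein-bound metabolites. This may be real instability and belongs in your result. Size-exclusion chromatography of unprecipitated serum, with a free-gallium serum control, helps confirm it.
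4. If the starting tube is already low, or the fractions don't add up, check the spike and the counting. Peptide can stick in the stock tube, and readings from different instruments need cross-calibration. Plain glass can keep most of a few micrograms of peptide with hydrophobic residues, even if the tracer is hydrophilic overall. Count the emptied stock vial, and switch to silanized glass or low-binding plastic if much remains.

Aim for about 85 to 90% recovery at time zero. If no solvent gets close, try radio-TLC of whole serum for gallium release, although it can miss peptide cleavage.

Report recovery alongside percent intact, because HPLC only describes what you extracted. Also dilute the extract with water to about 10% organic before injection, or intact peptide may run at the solvent front and look like free gallium.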